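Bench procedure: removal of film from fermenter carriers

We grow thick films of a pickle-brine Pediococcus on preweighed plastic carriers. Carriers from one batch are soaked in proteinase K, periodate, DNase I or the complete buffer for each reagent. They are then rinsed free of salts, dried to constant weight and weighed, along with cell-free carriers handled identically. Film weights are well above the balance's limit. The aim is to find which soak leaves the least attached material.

A stain signal depends on both the amount of film and how much dye it binds, whereas dry weight measures the material directly. The distinction matters in crystal violet assays, where protease and periodate can darken an established film, possibly by loosening cells that stay attached. In those assays DNase may be the only reagent to lower the signal, even with a two-day-old lactic acid bacterial film in salty spent medium, because DNA may be the scaffold.

Our carriers are weighed and never stained. Dye uptake cannot affect the result, so make the usual comparison.

1. Subtract each carrier's starting weight from its final dry weight. This removes differences between the carriers themselves.

2. Subtract the mean weight change of the matching cell-free carriers. This corrects for reagent residue and any change in the plastic.

3. Divide the corrected treated weight by the corrected weight for that reagent's buffer control. The ratio is the relative amount remaining, and it allows for material lost through soaking and rinsing alone.

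4. Calculate percentage reduction as 100 × (1 − ratio). This puts the three soaks on a common scale.

5. Repeat the calculation for independent batches and give means with confidence intervals. Carriers from one vessel share a history, so they do not capture variation between cultures.

6. Choose the soak with the lowest remaining weight, treating differences within the uncertainty as unresolved. A lighter film is less attached material, and no imaging or cell count is needed to establish that.

7. Record the strain, film age, dose and contact time with the result, since another organism or schedule may rank the soaks differently.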